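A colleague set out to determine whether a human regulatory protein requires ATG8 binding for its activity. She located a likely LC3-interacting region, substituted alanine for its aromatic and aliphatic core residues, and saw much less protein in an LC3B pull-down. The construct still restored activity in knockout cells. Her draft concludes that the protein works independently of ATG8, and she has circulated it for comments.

The six human ATG8 paralogs can respond differently to the same motif mutation. Two alanines may disrupt LC3B binding while sparing most other interactions, possibly through flanking contacts. Her rescue could therefore reflect compensation, and the conclusion is premature. The first two steps below matter most.

1. Add a deletion of the core and its C-terminal flank. Begin with −1 through +8, numbering the aromatic residue 0, and refine using conservation and a model of the bound peptide. Avoid localization signals. If the motif sits within a folded domain, perturb the ATG8 proteins instead.

2. Co-express FLAG-tagged wild type and each mutant separately with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Remove any GFP from the protein under study.

3. Capture GFP, then probe inputs and eluates for FLAG, GFP and endogenous p62, which verifies bait function. For a nuclear protein, extract nuclei well or fractionate, as binding in fed cells may occur only there.

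4. Test wild type with LC3B F52A/L53A. Weaker recovery supports binding at the usual docking site.

5. Divide recovered FLAG by its input and by recovered bait, then normalize to wild type. Require a strong, reproducible reduction for every paralog that wild type binds, with unchanged abundance, localization and turnover. Otherwise, revise the boundaries or search for another site.

6. Run both mutants in reporter and rescue assays, asking whether activity follows binding.

7. Verify that the deletion preserves other activities, including DNA binding where relevant. Deplete several paralogs one at a time. Removing one that matters should reduce wild-type activity and have less effect on the deletion.

The case for this deletion rests on one protein and largely on overexpression, and the flanking-contact explanation is unproven. Two alanines are enough for many motifs. If hers pass the complete panel, she should keep that mutant, and her conclusion will be much better supported.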